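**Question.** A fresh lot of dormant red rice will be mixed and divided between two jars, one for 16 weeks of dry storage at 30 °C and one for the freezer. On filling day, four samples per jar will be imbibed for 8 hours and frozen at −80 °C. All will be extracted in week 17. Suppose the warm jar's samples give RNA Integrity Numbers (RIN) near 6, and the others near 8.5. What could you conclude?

**Model answer.** The jars are assigned different histories, and living material can carry its past into an otherwise uniform test. Indeed, red rice afterripened this way loses about two RIN units despite germinating fully, and early imbibition does not close the gap.

That explanation, however, requires the sampled seeds to have spent time in storage. These were taken on filling day, when both jars held the same dormant material. What later happens to the jars cannot affect them.

The gap would therefore say nothing about afterripening, and would point to sample handling, extraction or measurement. Apply the ordinary cutoff of 7, check for thawing and RNase contamination, and repeat the failed extractions from any remaining frozen tissue.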